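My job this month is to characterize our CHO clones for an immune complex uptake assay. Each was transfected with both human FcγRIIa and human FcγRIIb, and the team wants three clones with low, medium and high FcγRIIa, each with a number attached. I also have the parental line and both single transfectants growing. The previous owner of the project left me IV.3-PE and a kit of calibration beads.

The second receptor is what worries me. Counting demands saturation, and that much IV.3 also attaches to FcγRIIb. A clone rich in IIb could pass for my high-IIa clone, and subtracting parental background would never reveal it. Because each clone has its own ratio, no single correction will serve. The block has to go into every tube I count from.

My order will be washed cells on ice in azide buffer, a validated Fc block, and then 10 µg/mL unlabeled aglycosylated 2B6 N297Q for roughly 15 minutes. Saturating IV.3-PE goes straight on top for roughly 20 minutes before a cold wash. That day's anti-mouse beads receive an equal IV.3 concentration. A line through log capacity versus log fluorescence gives binding sites per cell, from which I remove the converted no-IV.3 background.

Not every lab sees the same cross-binding, but the single transfectants let me find out. Adding 2B6 should take the IIb-only line to about background and spare the IIa-only line. Any residual IIb staining means titrating 2B6 upward before I rank the clones.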